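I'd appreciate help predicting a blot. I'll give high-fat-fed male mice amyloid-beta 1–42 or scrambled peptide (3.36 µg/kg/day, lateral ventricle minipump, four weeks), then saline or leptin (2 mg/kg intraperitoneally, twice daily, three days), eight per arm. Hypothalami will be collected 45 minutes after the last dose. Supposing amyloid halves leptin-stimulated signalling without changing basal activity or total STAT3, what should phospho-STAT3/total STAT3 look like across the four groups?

Leptin activates JAK2 through its long-form receptor, which leads to phosphorylation of STAT3 at Tyr705. Collection at 45 minutes falls near the peak of that response, and 2 mg/kg is a substantial dose. High-fat feeding and repeated dosing will probably make the rise smaller than in lean mice given a single injection, but a measurable response is still expected.

Four weeks with a brain cannula could cause some inflammation, which can raise basal phospho-STAT3 or blunt leptin signalling. To change your comparison, it would have to differ between the peptide groups or be severe enough to erase the leptin response. The reaction to a lateral ventricle cannula is mostly along its track, away from the hypothalamus, and all four groups have the same surgery, hardware and infusion. It should therefore not alter the pattern. Any additional inflammation caused by amyloid itself is part of the treatment effect.

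Under your assumptions, total STAT3 is constant, so the ratio follows the phospho-STAT3 band. The two saline groups share a baseline, and amyloid halves the increase above that baseline. If scrambled plus saline is set to 1 and scrambled plus leptin reaches R, amyloid plus leptin should reach 1 + (R − 1)/2. The relevant statistical test is the peptide-by-leptin interaction in a two-way ANOVA.

You should see two equally faint phospho-STAT3 bands in the saline groups, the strongest band with scrambled peptide plus leptin, and an intermediate band with amyloid plus leptin, over even total STAT3. Taking a threefold control response purely as an illustration, the ratios would be **1 for scrambled plus saline, 1 for amyloid plus saline, 3 for scrambled plus leptin, and 2 for amyloid plus leptin.**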